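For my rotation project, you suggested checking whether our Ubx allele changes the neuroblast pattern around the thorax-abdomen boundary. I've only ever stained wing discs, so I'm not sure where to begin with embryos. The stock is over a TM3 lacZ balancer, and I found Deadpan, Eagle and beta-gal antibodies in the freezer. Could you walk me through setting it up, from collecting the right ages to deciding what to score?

Start with stage 12 embryos for neuroblasts and stages 13 to 14 for their progeny. At stage 12, expect five Eagle-positive neuroblasts per thoracic hemisegment and four per abdominal one, counting NB6-4. Without Ubx, the extra cell (provisionally NB3-4) should also appear in A1.

- Collect on yeasted apple juice plates for two hours at 25°C, then age for about seven hours, or ten for the older batch.
- Dechorionate in 50% bleach for three minutes, rinse, and shake for 20 minutes in equal volumes of heptane and 4% formaldehyde in PBS.
- Replace the lower layer with methanol, shake hard for 30 seconds and keep the embryos that sink. Wash in methanol.
- Rehydrate and stain as for discs, with primaries overnight at 4°C. Check that the three hosts differ.
- Mount with spacers. The beta-gal-negative quarter are your homozygotes, but first confirm that the balancer pattern is visible at both ages.

Score T2 to A2 blind in about ten embryos per genotype, alongside wild type, counting Deadpan and Eagle double-positive cells per hemisegment. Your best readout is five cells in A1. All five may not always be detectable, so check the wild-type thorax first. Borrow anti-Msh to confirm identity: NB3-4 is Msh-positive, just medial to the Msh-negative NB3-3.

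In older embryos, look for NB6-4's lateral Eagle-positive neuronal cluster, normally thoracic only, appearing in A1. A normal result there is plausible, because abd-A also specifies the abdominal, glia-only fate. Bring me your first images so we can check staging and segment numbering together.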